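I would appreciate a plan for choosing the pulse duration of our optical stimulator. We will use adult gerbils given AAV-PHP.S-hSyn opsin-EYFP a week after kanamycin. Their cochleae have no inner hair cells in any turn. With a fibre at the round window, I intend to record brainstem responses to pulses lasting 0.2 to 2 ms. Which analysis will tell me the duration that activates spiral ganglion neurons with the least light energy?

A standard strength-duration series will answer this. With AAV-PHP.S-hSyn, attributing a response to neurons needs care when inner hair cells are present, because at least one such vector labels them in gerbils. Your ears have none to express the opsin or drive the nerve. You need no further hair cell control, dilution or change of capsid, and adult optical brainstem responses occur without those cells.

1. Calibrate power at the fibre tip, and use a photodiode to verify that the shortest pulses reach their intended height and width. An error here goes straight into your energy estimate.
2. Anaesthetise the animal under your approved protocol, maintain body temperature and place the recording electrodes. Secure the fibre so that its aim stays constant throughout the session.
3. Choose several durations across your range, such as 0.2, 0.4, 0.6, 1 and 2 ms. Present them in random order at a low, fixed rate, such as 10 per second.
4. At each duration, step through power levels and average the same number of sweeps. Collect duplicate averages near threshold, and take a recording with the light blocked to reveal electrical pickup.
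5. Define threshold as the lowest power giving a reproducible wave, using the same criterion throughout. Repeat the first condition at the end to detect drift.
6. Calculate threshold energy as power multiplied by duration. For rectangular pulses, milliwatts times milliseconds gives microjoules. Plot energy against duration for each gerbil, treating animals as the replicates.
7. Examine the spiral ganglion as usual for neuronal survival and reporter expression, which help you interpret differences between animals.

Read the responses as direct neuronal activation, and choose the duration with the lowest threshold energy whose required power your stimulator can deliver.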